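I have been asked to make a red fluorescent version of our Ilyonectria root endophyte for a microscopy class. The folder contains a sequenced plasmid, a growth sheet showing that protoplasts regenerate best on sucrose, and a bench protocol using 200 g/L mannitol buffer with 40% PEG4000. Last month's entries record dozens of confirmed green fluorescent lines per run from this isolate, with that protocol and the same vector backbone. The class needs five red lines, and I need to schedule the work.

Most people would simply repeat the bench protocol with the new plasmid, and that is what I should do.

I would hesitate if this isolate had never been transformed, or if its buffer had been chosen only from the growth sheet. The sugar present during PEG treatment can decide whether any transformants appear, and the best sugar for regeneration can nearly fail at that step. In that case I would compare three sugars at three PEG concentrations. But last month's entries already show plenty of confirmed transformants from this very isolate. The buffer has passed the test that matters, and changing the reporter's colour gives me no reason to reopen the question.

I will make the usual solutions, warming the mannitol to dissolve it and checking for crystals before use. I will run the red plasmid alongside the green one and a tube without DNA. Then I will pick about a dozen colonies, subculture them six times, and check PCR and fluorescence against the wild type. I will book one run.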